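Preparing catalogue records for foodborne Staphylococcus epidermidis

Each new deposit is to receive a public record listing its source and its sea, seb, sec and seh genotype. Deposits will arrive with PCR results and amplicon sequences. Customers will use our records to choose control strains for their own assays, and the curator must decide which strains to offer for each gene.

1. Treat submitted positives as provisional. Trace template gives correct amplicons in this species and can survive repeated restreaking.
2. Measure abundance, which amplicon sequencing cannot do. Run duplicate target and tufA qPCRs on 100 ng of DNA, with a verified carrier and clean negatives.
3. Subtract the Cq of single-copy tufA from the target's to correct for input. Accept values near or below the carrier's. Reject undetectable targets or values about ten or more cycles higher. Retest intermediates from several colonies.
4. Offer as positive controls only accepted strains or those whose genome sequence contains the gene.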